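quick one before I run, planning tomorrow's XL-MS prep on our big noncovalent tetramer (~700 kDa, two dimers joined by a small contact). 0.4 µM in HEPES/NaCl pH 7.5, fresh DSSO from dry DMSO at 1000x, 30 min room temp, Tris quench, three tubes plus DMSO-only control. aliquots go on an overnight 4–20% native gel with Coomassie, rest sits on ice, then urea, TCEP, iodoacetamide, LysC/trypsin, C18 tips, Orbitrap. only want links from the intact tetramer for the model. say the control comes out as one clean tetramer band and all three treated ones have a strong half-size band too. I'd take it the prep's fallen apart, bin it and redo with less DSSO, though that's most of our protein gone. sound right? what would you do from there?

The half-size band would show that dimers exist after electrophoresis, whereas the model depends on what existed in the tube during crosslinking. Those two states could differ.

Solvent damage or simple dilution is an unlikely explanation, since the DMSO control shares both and remains tetrameric. Excessive reagent is possible, but a thousandfold excess means 0.4 mM DSSO against roughly 0.15 to 0.2 mM lysine, assuming typical composition. That is not an extreme dose, although modifying a few lysines at a small interface could still weaken it. Real dissociation therefore remains possible.

The control, however, cannot show how modified protein behaves in the gel. DSSO removes positive charges from lysines, including wherever it attaches by only one end. A small contact may acquire no bridging crosslink at all. Modified tetramers could thus remain intact in HEPES and salt, yet separate during an overnight run in different ionic conditions, especially if Coomassie is present during electrophoresis, where it binds protein and adds negative charge. Unmodified tetramers could survive the same treatment. All three treated tubes would then show dimers, even though their links formed in intact tetramers. Using less DSSO might improve the gel while merely yielding fewer links and consuming the remaining protein.

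The two explanations can be separated in solution, provided this happens before urea is added. Size exclusion in the reaction buffer suits the purpose because it also recovers material. It dilutes the sample, so a tetramer peak would be strong reassurance, while a dimer peak would be less conclusive.

Binning the preparation on that gel alone carries a real risk of wasting usable material, although which explanation holds is uncertain. Keep the quenched samples on ice and make one change: run them through small-scale size exclusion in HEPES/NaCl, with the control as a reference, and digest only the tetramer fractions. Repeating with less DSSO becomes justified only if too little tetramer survives that gentler separation.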